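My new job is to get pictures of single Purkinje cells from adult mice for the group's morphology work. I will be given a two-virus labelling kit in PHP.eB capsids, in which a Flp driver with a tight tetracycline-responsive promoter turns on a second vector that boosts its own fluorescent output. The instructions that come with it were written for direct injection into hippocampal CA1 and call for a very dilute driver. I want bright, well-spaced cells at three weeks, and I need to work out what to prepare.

The driver dilution is the part I should not copy. CA1 labels sparsely at driver:amplifier ratios of 1:10,000–1:1,000, but the equivalent for Purkinje cells is around 1:30. With 30–300 times less driver than that, I might have hardly anything to photograph.

I also need a constitutive marker in another colour. Otherwise I cannot tell a missed injection from infected cells that never switched on.

My lead mixture will be 3 µl of straight amplifier, 1 µl of tenfold-diluted driver and 1 µl of twofold-diluted marker. Those volumes assume 1.85 × 10^13 vg/ml of driver and 1.33 × 10^13 vg/ml of amplifier, so I must read the tube labels and correct for any difference. Two further tenfold dilutions of the driver alone give me 1:300 and 1:3,000.

I will put 250 nl into each cerebellar site, wait three weeks, and count labelled Purkinje cells against marked ones, remembering that the centre will be busiest. Whichever mixture lets me follow one arbor without straying into its neighbour will become our cerebellar recipe.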